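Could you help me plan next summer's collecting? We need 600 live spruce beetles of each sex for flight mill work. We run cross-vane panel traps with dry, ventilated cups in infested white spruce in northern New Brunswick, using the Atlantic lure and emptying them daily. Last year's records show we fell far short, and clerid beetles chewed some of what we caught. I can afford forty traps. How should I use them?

Change the bait before anything else. The Atlantic lure contains frontalin, seudenol and spruce terpenes, which is a poor match for what eastern beetles emit. Use MCOL, seudenol and spruce terpenes, leaving frontalin out. A gain of around four to ten times is plausible, but the evidence is narrow and concerns funnel traps, so make your collection double as a check.

1. Obtain pheromone production profiles for your area, or measure them, and build the blend accordingly.
2. Prepare four treatments with identical terpenes: the local blend, that blend plus frontalin, the Atlantic lure and the Rocky Mountain lure. The first pair shows whether omitting frontalin helps. Otherwise, any gain might simply come from pairing MCOL with seudenol.
3. Set out ten blocks of four traps in visibly infested mature spruce. Space traps at least 15 m apart and randomize treatments within each block.
4. Identify and sex the catch before flying anything. Eastern larch beetle can make up a substantial share. Count the clerid Thanasimus dubius as well, expecting far fewer with the local blend.
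5. Total each trap's counts by species and sex. If a cup is lost, discard that date for its whole block so that no lure is penalized.
6. Fit the Poisson mixed model count ~ lure + (1 | block). Check for overdispersion, switching to a negative binomial model if necessary. Test lure by likelihood ratio, then use Tukey-adjusted contrasts.
7. Calculate traps needed as 600 divided by usable females per trap with the best lure. Expect only about a quarter of the catch to be female, so you need around 2,400 spruce beetles before allowing for deaths.

If that calls for more than forty traps, plan a second season. Record release rates too, since the best ones are not established.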